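When two paths lead to one result, you can close either and wrongly decide that it never mattered. Botanists meet this when they track a silencing RNA by the bleaching it causes around leaf veins. Mutants with poor movement between cells still bleach, probably because the RNA also travels in sap and through less affected channels. Making it in the leaf's outer layer forces it across the channels of interest.

Or take human cells deprived of COSMC, a folding helper supposedly indispensable for making a certain sugar chain. They can still stain weakly for that chain, probably because a related helper does some of the work.

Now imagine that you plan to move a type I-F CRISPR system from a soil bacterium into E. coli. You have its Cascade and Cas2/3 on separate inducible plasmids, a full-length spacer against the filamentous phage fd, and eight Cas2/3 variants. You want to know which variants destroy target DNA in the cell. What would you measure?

If you said plaques, ask how many ways there are to lose a plaque. A count cannot tell you which one operated. Destruction is the path you care about, but Cascade sitting on the DNA could be your sap, delivering the result regardless. You would then pass inactive variants as active.

We know that one type I-F1 Cascade suppresses M13, a close relative of fd, with no Cas2/3 at all. For your system that is a suspicion, so try the guide alone, with Cascade, with Cas2/3 and with both. If protection needs Cas2/3, plaques will serve. If Cascade is enough, transform with a multicopy plasmid bearing the protospacer and PAM, alongside a non-target plasmid, at least three times independently. Take non-target over target colonies per microgram. Binding can depress those counts too, so score every variant against Cascade alone, after checking that wild type clearly exceeds that baseline.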